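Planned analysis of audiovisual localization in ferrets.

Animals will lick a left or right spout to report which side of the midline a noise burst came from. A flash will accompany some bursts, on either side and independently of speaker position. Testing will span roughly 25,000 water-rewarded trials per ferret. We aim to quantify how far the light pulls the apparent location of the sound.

Water will follow estimated perceived location. Scoring by speaker position would teach ferrets to offset the flash's pull, even with midline sounds paid by lottery.

After each response, we will jointly refit psychometric curves with midpoints P_c + D, using priors from previous subjects. D is a common spout preference, and P_c is each flash condition's perceptual shift, fixed at zero for interleaved sound-only trials. Rightward licks pay when azimuth exceeds estimated P_c, without D, and leftward licks pay otherwise. This application is unproven, so we will first confirm recovery in simulated learners.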